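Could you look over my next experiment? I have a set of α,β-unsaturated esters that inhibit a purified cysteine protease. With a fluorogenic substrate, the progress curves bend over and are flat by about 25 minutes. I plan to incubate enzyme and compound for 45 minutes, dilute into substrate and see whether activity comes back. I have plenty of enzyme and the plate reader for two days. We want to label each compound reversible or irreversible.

A 45-minute result could label a slow irreversible inactivator as reversible. Your curves flatten once the enzyme is inhibited, whether or not a permanent bond has formed. A mild electrophile can sit for hours in a tight complex that still dissociates on dilution, so even five half-lives from those curves may be too short a wait.

1. Preincubate 100 nM enzyme with 500 nM compound for both 1 hour and 12 hours. Adding the long incubation is the change that matters most.
2. Age a vehicle control for each duration, along with known reversible and irreversible inhibitors. A protease can lose a third or more of its activity overnight, and a fresh control would credit that loss to your compound.
3. Dilute each sample 100-fold into substrate at about five times Km, and record product against time.
4. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where vᵢ and vₛ are the initial and final rates and k is the recovery rate constant. Calculate R = vₛ/v(control) with the control of the same age.
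5. Compare the two times. Negligible recovery at both means irreversible inhibition on that timescale. Recovery that falls towards zero provisionally means slow irreversible inactivation. Substantial, stable recovery means reversible inhibition over the period tested.
6. If R is still falling, add time points. Assuming first-order loss, the slope of ln R against preincubation time estimates how long to wait.
7. Check low recoveries, because a tight reversible inhibitor can give them too. Look for upward curvature, then remove free compound and use native mass spectrometry to see whether the adduct survives high collision energy.

Test every ester, since close analogues can differ widely, and report the preincubation time with each label. Twelve hours is only a starting point with limited evidence behind it, so confirm that your enzyme and compounds last that long.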